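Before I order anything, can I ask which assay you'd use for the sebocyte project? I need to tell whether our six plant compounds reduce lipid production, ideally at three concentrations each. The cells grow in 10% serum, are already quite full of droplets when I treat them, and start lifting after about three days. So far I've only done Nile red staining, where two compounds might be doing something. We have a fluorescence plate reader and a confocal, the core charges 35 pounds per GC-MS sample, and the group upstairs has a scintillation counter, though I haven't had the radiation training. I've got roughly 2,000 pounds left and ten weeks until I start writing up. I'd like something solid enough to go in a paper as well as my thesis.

I'd use 13C-acetate incorporation with GC-MS, after a cheap Nile red screen. Your cells are already full of droplets, so staining can miss a real fall in synthesis, whereas a tracer picks out newly made lipid.

- In weeks one to three, screen all six compounds at three concentrations, reading neutral lipid at about 485/565 nm. Normalise to cell number, check viability, and include compound-only wells, since plant compounds often fluoresce.
- Meanwhile, pilot four GC-MS samples: unlabelled, vehicle in duplicate, and a synthesis inhibitor such as TOFA. Treat subconfluent cells for 48 hours to beat the lifting, adding 1 mM labelled acetate for the last 24. Use delipidated serum if they tolerate it. Stored and serum-derived fat may dilute the label to near natural 13C levels despite active synthesis, so continue only if vehicle sits far enough above unlabelled and TOFA to reveal partial inhibition.
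- In weeks four to eight, test the best two compounds at three nontoxic concentrations, plus vehicle and TOFA, in three independent experiments.

That is 28 samples for 980 pounds, leaving enough for reagents and repeats, or a single-dose check of the other four. Ask the core for palmitate enrichment corrected for natural abundance, and total fatty acids against an internal standard.

If training and supervision upstairs can be arranged within two weeks, 14C-acetate is the better way to test all six fully, as it is cheaper per sample and TLC separates the sebum lipid classes. Its negligible background also makes it your fallback if the pilot signal is weak, so ask about training either way. If it will take longer, book the core now and use the confocal for supporting images.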